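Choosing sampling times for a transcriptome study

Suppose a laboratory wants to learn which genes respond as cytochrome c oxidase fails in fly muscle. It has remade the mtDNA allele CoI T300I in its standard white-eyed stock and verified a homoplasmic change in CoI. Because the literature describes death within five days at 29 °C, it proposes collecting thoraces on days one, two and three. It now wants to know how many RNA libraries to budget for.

The budget assumes that these flies will decline, and they probably will not. The published lethality depends on a second mitochondrial variant, leucine 109 in CoIII, which does no harm alone. Most stocks, including tested w1118, encode proline, and with it T300I flies have essentially normal lifespan, climbing and ATP. Extra libraries would only describe healthy flies more precisely.

The first expense should therefore be sequencing the new line's mtDNA coding region and comparing it with the original mutant's. If CoIII encodes proline, keep the line as a suppressed comparison and start again. Backcrossing to leucine males achieves nothing, since mtDNA comes from the mother.

Take females of the original lineage, or the closest match with homoplasmic leucine, and introduce the selection transgenes through males. Confirm both sites and homoplasmy, then backcross mutants and donor controls to one nuclear background. A small survival pilot can then set the sampling days, and the budget follows. Whether residue 109 affects other alleles is unknown, so each remade allele needs its own haplotype comparison.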